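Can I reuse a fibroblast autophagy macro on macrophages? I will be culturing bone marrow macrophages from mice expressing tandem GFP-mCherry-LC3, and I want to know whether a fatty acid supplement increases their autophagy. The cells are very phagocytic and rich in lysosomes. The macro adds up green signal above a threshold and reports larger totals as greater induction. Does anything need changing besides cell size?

Run unchanged, the macro might report an inhibitor as an inducer. In another highly degradative cell, the fly garland nephrocyte, inducing autophagy by Tor knockdown reduces the GFP signal of tagged Atg8a, and blocking it by Atg5 knockdown increases it. My own view is that autolysosomes there eat the reporter quickly. Reports from different labs conflict, though, and your macrophages may follow either rule.

Test them with control, Mtor and Atg5 knockdowns before adding the supplement. Capture both channels at constant settings and check whether puncta follow the knockdowns. Also measure GFP over whole cells, without the spot threshold. Adapting the fly procedure, average the three brightest representative cells per mouse for each condition, using five to ten mice, and divide by the control mean.

If Mtor knockdown dims the cells and Atg5 knockdown brightens them, count dimming by the supplement as evidence of induction and confirm it by electron microscopy. Otherwise, test the supplement with a measure that orders those controls correctly, such as puncta per cell.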